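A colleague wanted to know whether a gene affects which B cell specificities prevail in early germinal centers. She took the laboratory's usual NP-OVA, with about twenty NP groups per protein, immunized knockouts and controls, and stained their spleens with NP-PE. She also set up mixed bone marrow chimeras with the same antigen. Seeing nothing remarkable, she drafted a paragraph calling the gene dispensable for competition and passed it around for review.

Repeat the immunization with less NP on the carrier, so that NP-specific and OVA-specific cells both populate the germinal centers. At her density, avidity has already settled the contest, and a mutation that strengthens the winner has almost nothing left to add.

She should pilot conjugates near 3 and 9 NP per OVA in wild-type mice. The lighter one should favor OVA and the heavier one NP, with the minority clearly measurable in both. She can then give each to knockouts and controls and stain day 8 germinal center B cells with NP-PE and an OVA tetramer, using separate tubes if both carry PE.

For every animal, she should divide the frequency of the usual winner by that of the usual loser, and also report both frequencies, their sum and germinal center size. Losing a gene that restrains dominance should raise this ratio with both conjugates. A drift toward NP with both would suggest a repertoire or antigen-specific effect.

The chimeras do not rescue her conclusion. They received the same dense antigen, and they ask whether mutant cells beat wild-type cells, which is a separate question.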